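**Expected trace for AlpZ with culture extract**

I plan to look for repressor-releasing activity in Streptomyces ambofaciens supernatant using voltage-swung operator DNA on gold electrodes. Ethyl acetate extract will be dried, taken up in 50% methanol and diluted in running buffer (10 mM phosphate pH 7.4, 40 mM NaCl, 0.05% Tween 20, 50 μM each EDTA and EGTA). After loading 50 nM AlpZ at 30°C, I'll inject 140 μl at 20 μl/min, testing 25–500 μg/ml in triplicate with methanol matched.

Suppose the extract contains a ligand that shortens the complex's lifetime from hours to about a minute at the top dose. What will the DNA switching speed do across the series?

Voltage-driven DNA switching was developed with purified binding partners in clean, low-salt buffer. It relies on bound protein adding drag while the DNA's charge, the dye and the electrode remain essentially unchanged. AlpZ loading should thus slow the DNA, and release should restore its speed. The question is whether a crude extract preserves those conditions.

Added salt could alter the electrical drive, but ethyl acetate leaves most medium salts behind. Even if the whole top dose were a small monovalent salt, it would add only roughly 5 mM to a buffer already above 50 mM in ionic strength. Methanol is matched, so it should not create a dose trend.

Extract components could also bind the DNA, affect the dye or coat the electrode. S. ambofaciens makes the minor-groove binder congocidine, but this polar cation extracts poorly into ethyl acetate. Pigments may change brightness, although speed is taken from the timing of the motion and is less sensitive to that, and Tween limits adsorption. These effects would have to rival the drag of a bound protein to obscure release, so a modest offset is more likely. Injecting the top dose over protein-free DNA would measure it.

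The injection lasts seven minutes, or about seven lifetimes at the top dose, which allows essentially complete release while flow removes the freed AlpZ. Switching speed should therefore rise from the slowed, AlpZ-bound level, faster and further as the dose increases. At 500 μg/ml it should approach the bare-DNA speed within roughly three to five minutes. Lower doses should give slower, possibly incomplete recovery, and the methanol control should stay nearly flat.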